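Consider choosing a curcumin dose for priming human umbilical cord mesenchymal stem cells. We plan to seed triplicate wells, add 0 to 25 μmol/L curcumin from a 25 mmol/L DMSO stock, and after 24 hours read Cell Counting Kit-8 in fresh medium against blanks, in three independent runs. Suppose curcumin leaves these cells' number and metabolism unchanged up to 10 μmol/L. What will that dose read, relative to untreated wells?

Let's start with what the plate reader sees. Cells reduce WST-8 to an orange formazan, which we measure at 450 nm. If cell number and metabolism are unchanged, formazan production should be too, so any difference would have to come from something else in the well.

Curcumin is the obvious candidate, because it is yellow and absorbs at that wavelength. With a rough extinction coefficient of 30,000 to 50,000 per molar per centimetre and a 0.3 cm path, the full 10 μmol/L would add about 0.1 to 0.15 absorbance units. That could matter against a typical signal near 1. But we read in fresh medium, so we have only what remains in the cells, on the plastic or in leftover liquid. Even if a tenth stayed behind, we would add about 0.01, or around 1%. To shift the result by 10%, we would need to retain most of the dose, which is implausible, especially as curcumin degrades over 24 hours in medium.

Could it reduce the reagent directly, as an antioxidant? The same medium change limits that. We began with only about 1 nmol in a 100 μL well, whereas a normal signal represents roughly 10 nmol of formazan. A small remnant of a weak reductant cannot contribute much.

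Then we have the solvent. Going from 25 mmol/L to 10 μmol/L is a 2,500-fold dilution, leaving 0.04% DMSO. That is well below the levels that usually disturb these cells in a day, so untreated wells are a fair comparison.

We should therefore expect 10 μmol/L to read about 100% of untreated wells after blank subtraction, within ordinary scatter of roughly 5 to 10%. We can take that as showing the dose is tolerated over 24 hours by this assay.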